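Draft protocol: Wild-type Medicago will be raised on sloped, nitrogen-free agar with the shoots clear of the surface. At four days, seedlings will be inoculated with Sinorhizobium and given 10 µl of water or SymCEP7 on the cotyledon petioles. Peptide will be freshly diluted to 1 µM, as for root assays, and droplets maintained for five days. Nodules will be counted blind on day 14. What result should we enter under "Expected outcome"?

Comments: The words "as for root assays" assume that equal concentrations at two sites amount to equal treatments. Where one site lies behind a barrier and the other doesn't, the target may receive very different amounts, and a larger amount of a signal needn't produce more of the same response.

The endodermis excludes most root-applied SymCEP7. Your droplets go around it, which probably accounts for the much lower effective range on shoots. As drafted, expect fewer and later nodules than in the water controls. That inhibition is unexplained, and could easily be mistaken for the peptide's normal role.

The best root dose is a hundred times the top of the promoting range on petioles, which runs from 10 pM to 10 nM. Even 100 nM gives no detectable benefit. I would revise as follows.

1. Replace the single dose with a tenfold series from 1 pM to 1 µM, plus water, using about 24 plants each. Designate 10 nM as the positive control.
2. Keep the first droplet at inoculation, as limited evidence indicates that a 24-hour delay removes the boost. Start any root comparison at least 48 hours before inoculation.
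3. Count earlier as well as on day 14, and repeat the experiment independently.
4. Treat doses as categories and test each against water, two-sided, because a monotonic fit would hide the reversal.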